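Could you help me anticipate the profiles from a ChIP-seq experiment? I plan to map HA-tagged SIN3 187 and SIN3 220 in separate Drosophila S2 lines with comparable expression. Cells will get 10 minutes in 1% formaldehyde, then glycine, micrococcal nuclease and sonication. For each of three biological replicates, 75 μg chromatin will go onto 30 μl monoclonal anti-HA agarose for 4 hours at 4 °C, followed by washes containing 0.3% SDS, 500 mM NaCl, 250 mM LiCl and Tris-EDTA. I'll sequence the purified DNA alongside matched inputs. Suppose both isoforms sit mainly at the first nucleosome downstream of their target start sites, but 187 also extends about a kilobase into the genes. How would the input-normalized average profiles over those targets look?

Your comparison is against input, with no untagged line, so any chromatin captured by the antibody or agarose alone will remain in the signal, and active promoters are prone to such background. To change these profiles, though, it would have to rival the specific enrichment or differ between the lines. A monoclonal anti-HA pull-down washed with SDS, 500 mM NaCl and LiCl should leave little of it relative to the signal at bound targets. Both lines also share the same cell background and beads, so it would not create a gene-body extension for just one isoform.

Expect both averages to rise from a low upstream baseline to a peak over the +1 nucleosome, roughly 100 to 150 bp downstream of the start site. SIN3 220 should fall back toward baseline within a few hundred bases. SIN3 187 should show the same main peak followed by a lower shoulder, possibly rippled at nucleosome spacing, that fades about a kilobase into the genes.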